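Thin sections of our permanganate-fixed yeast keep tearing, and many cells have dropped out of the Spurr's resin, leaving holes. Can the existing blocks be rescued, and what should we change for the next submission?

The blocks may give you some usable sections, but probably not a full rescue. The likeliest cause is poor resin infiltration through the cell wall, a familiar problem with permanganate-fixed yeast, and you can't reinfiltrate cured resin.

Check the empty resin beside the pellet first. If it cuts cleanly while cells fall out, blame infiltration or residual water. If it's soft or tacky, the mix or cure was wrong. Tears that always follow the same line suggest a damaged knife edge.

For the existing blocks, try another 24 to 48 hours at 60 to 70 °C, which helps if they're undercured. Trim a small face at the pellet's edge, where infiltration is usually best, and cut slowly at 90 to 100 nm with a diamond knife. Collect on Formvar/carbon grids and bring the beam up gradually. Survivors may be unrepresentative, so be cautious about quantifying them.

For the next submission, I'd make these changes:

- After fixation and thorough washing, treat with 1% sodium metaperiodate for about 15 to 30 minutes, then wash again. This makes the wall more permeable and is the change most likely to help.
- Use log-phase cells where possible, since stationary walls are tougher, and keep pellets or agarose pieces under 1 mm.
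- Finish dehydration with three changes of freshly opened absolute ethanol or dry acetone, because Spurr's tolerates water badly.
- Infiltrate on a rotator through 25, 50 and 75% resin for at least two hours each, then pure resin overnight and two or three fresh changes over the next day.
- Cure at 70 °C for 24 to 48 hours, alongside a blank block. If your kit contains ERL 4221, check that the recipe was adjusted for it.

Have the facility section a pilot sample before committing the rest. If cells still drop out, digest the wall with Zymolyase after glutaraldehyde fixation, or use high-pressure freezing and freeze substitution if fine structure matters.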